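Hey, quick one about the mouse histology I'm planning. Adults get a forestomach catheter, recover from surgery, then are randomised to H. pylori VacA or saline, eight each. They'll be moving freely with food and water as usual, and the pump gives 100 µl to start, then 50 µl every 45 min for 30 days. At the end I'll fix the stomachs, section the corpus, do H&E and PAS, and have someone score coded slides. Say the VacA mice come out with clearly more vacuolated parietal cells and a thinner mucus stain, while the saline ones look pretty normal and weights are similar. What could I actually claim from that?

My first thought is whether the pumping itself could do damage, by overfilling the stomach and pushing fluid up the oesophagus. I get 32 doses a day at 50 µl, or 1.6 mL, which is a fair share of daily water intake. But an adult mouse stomach holds roughly 400–500 µl, so each dose is about a tenth of capacity, and liquid largely empties over tens of minutes. Emptying would have to nearly stop for hours for fluid to build up. Mice also reflux poorly, and the controls get the same volume. With normal saline stomachs and similar weights, I can't see overfilling explaining the corpus findings.

Then I wonder what the thinner PAS stain measures. Routine aqueous fixation and processing strip away much of the surface mucus gel, leaving mainly mucin stored in the surface and pit cells. Processing would have to differ systematically between groups to create your difference, which is unlikely if they're handled together. So I'd believe the reduction, but describe it as less stainable mucin. A claim about gel thickness would need something like Carnoy's fixation, and staining alone can't separate reduced production from increased discharge.

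I also ask whether the vacuoles could be an artefact, since parietal cells deteriorate quickly when fixation is delayed. That should affect the saline mice too, whereas a clear excess on coded slides fits VacA's known activity.

I'd therefore claim that 30 days of repeated intragastric delivery of this VacA preparation causes parietal cell vacuolation and reduced PAS-positive mucin in the mouse corpus, without H. pylori infection or an evident effect on weight. I'd stop short of claiming reduced acid secretion, a failed mucus barrier, direct action on each affected cell type, or equivalence to natural infection, since those weren't measured.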